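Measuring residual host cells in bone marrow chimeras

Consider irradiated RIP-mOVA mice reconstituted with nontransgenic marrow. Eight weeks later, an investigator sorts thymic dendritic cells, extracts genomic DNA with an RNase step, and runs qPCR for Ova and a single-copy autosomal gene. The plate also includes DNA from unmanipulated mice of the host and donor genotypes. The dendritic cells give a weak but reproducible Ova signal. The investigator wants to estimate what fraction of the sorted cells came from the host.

The usual approach is to take normalized qPCR signal at face value, and its flaw in expression work is that standard cDNA can represent both sense and antisense RNA. This is a possible reason why RIP-mOVA thymus gives Ova signal in dendritic cells and other antigen-presenting subsets, while RIP-OVAhi gives it only in mature medullary epithelium. Claims of restricted expression therefore need checking by line and strand, whatever the promoter or tolerance data suggest.

Here the template is genomic DNA. Nothing is reverse transcribed, and each host cell carries the transgene regardless of which strand it transcribes. Ordinary relative quantification is appropriate.

First confirm that both assays amplify with efficiencies near 100% and that donor DNA is negative for Ova. Subtract the reference Ct from the Ova Ct for each sample. Then subtract the corresponding difference for pure host DNA to obtain ΔΔCt. The host fraction is 2^(−ΔΔCt), with transgene copy number cancelling through the calibrator. Report sort purity alongside it, since any host epithelial cells in the tube also count.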